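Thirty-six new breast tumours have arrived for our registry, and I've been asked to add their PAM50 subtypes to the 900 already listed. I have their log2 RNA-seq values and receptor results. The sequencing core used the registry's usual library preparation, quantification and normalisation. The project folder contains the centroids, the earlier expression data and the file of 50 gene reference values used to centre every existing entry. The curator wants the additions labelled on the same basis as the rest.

My first question is whether anything here gets drawn at random. PAM50 calls vary between runs when each run estimates its centring values from a new subset of tumours. Many cases lie close to two centroids, so even large subsets matched for oestrogen receptor status leave roughly 5% of labels changing. If I were building a reference, I would classify a large cohort once and recentre on the equally weighted average of its subtype means.

But the reference already exists as a file, and every registry entry was centred on it. Nothing is resampled, so the same input will always give the same call. The new tumours also went through the same processing, which is the condition for reusing saved values. Ordinary classification against that file is the right approach.

1. I'll confirm that the 50 gene identifiers line up across the new matrix, the reference and the centroids.
2. I'll run a few existing entries to check that my script returns their recorded labels.
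3. For each new tumour, I'll subtract the stored reference value from each gene's log2 expression.
4. I'll calculate the Spearman correlation between that centred profile and each of the five centroids.
5. I'll assign the subtype with the highest correlation and note the runner-up wherever it is close.
6. I'll record the reference file and pipeline versions alongside the calls.

The receptor results aren't needed for this calculation, and the mix of subtypes among the 36 has no effect, because each tumour is scored independently. A narrow margin still tells the curator that a tumour resembles two subtypes, but it won't make the label change on rerunning. There is no reason to add a second pass or try multiple seeds, so I'll run the classification once and send the table.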